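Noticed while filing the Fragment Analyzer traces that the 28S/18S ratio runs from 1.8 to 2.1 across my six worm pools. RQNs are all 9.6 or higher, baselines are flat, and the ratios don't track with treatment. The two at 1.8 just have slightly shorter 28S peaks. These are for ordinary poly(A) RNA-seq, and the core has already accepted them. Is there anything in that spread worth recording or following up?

No, there is nothing in that spread to follow up. Ratios of 1.8 to 2.1 are normal for intact worm RNA, and with RQNs of at least 9.6 and flat baselines, all six pools are in very good shape for poly(A) sequencing.

The ratio is a fairly noisy measurement. Small differences in loading, denaturation and where the software places the peak boundaries can move it by a few tenths, so slightly shorter 28S peaks mean little by themselves. Degradation that mattered would also raise the signal between and below the ribosomal peaks and pull the RQN down. Since the ratios don't track with treatment, there is no sign of a confound either.

I would put the RQN, ratio and concentration for each pool in the sample sheet, along with the extraction date, and keep the traces with it. A note such as "all six intact, ratios 1.8 to 2.1, unrelated to treatment" is plenty. The RQN range is the figure you will want for the methods section, and there is no need to include the ratio as a covariate in the analysis.

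Keep any leftover RNA at −80 °C in case a library needs repeating or you want some qPCR later, and let the core go ahead with all six.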